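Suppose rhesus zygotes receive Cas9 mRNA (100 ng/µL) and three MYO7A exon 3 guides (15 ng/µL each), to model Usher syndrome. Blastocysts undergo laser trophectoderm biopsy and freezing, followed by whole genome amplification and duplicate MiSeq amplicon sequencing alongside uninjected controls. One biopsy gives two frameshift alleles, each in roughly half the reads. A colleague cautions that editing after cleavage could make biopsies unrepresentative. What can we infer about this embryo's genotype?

The detail that matters is that Cas9 was delivered as mRNA. It must be translated before it can cut, while the zygote is already heading towards DNA replication and cleavage. Cutting can continue through the first few divisions, so different blastomeres can acquire different alleles or escape editing. Mosaicism is a common outcome, and your colleague's caution applies here.

Does the clean 50:50 result overcome it? Two alleles in equal shares are what a uniform compound heterozygote would give. However, a biopsy holds only about five to ten neighbouring cells, which may all descend from one early blastomere. A patch like that would give the same result in a mosaic embryo, and none of the inner cell mass, which forms the fetus, was sampled. Duplicate sequencing and uninjected controls help exclude technical errors, but cannot reveal cells that were never collected.

We can infer that the embryo was edited and that the sampled cells probably carry two frameshifted copies. We cannot call the whole embryo a knockout. Other lineages could retain wild-type or in-frame alleles, and enough functional MYO7A in the inner ear or retina could soften the phenotype.

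This embryo is a good transfer candidate, recorded as "biallelic frameshift in biopsy, mosaicism not excluded." Any resulting infant should be genotyped in several tissues, with hearing and retinal testing, before it is treated as an Usher model.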